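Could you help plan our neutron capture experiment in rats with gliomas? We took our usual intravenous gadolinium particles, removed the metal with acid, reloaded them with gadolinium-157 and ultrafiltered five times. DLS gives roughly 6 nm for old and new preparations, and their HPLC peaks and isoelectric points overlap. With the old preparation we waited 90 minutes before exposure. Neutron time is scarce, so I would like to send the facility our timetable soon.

Measure the new preparation's blood and tumor time course before committing to 90 minutes. Your particles lie near the renal filtration limit, where an extra nanometer or two may extend circulation by hours. Reprocessing could cause that without changing any of your readouts.

Begin with side-by-side Taylor dispersion, detected by ICP-MS. Resolve particles from fragments by fitting Gaussians, then use capillary radius r, mean elution time t and temporal variance σ² to obtain D = r²t/(24σ²). Convert to diameter with kT/(3πηD), using thermal energy kT and viscosity η.

Next, regardless of the sizes, inject glioma-bearing rats with either preparation at treatment dose. Use at least three per preparation at 1, 1.5, 4 and 24 hours and one week. Assay gadolinium in blood, tumor, normal brain, scalp, kidney, liver and spleen. Follow up increased liver uptake with enzymes and histology.

Request exposure when the tumor retains plenty but blood and normal brain have fallen, even if that is after peak uptake. Add samples if clearance falls between time points. Evidence for this processing effect is thin, so let your own curves decide.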